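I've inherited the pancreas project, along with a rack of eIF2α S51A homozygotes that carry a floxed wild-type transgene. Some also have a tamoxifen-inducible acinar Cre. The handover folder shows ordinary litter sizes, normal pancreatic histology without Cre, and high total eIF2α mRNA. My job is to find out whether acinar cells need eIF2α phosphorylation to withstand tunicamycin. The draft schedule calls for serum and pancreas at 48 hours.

I should use littermates with an endogenous wild-type allele as my stress controls, and regard the rescued homozygotes as possibly hypomorphic. The folder only shows that the transgene supports development and quiet adult life. Acute ER stress can demand much more, and the mutant protein is still there to compete. If both homozygous groups are injured, a simple comparison by Cre status will make the pathway look dispensable.

Breeding therefore comes first. I need heterozygous and homozygous carriers, each with and without Cre, all given tamoxifen. Cre-negative heterozygotes will be my baseline, and rescued homozygotes will get their own column.

While they breed, I'll quantify total pancreatic eIF2α protein against mice lacking the transgene, since a large mRNA excess can leave protein barely raised. Calling that ratio R, I can estimate the homozygotes' wild-type share as (R − 1)/R. If R were 1.25, that would be one fifth, against a nominal half in heterozygotes. This presumes that the mutant protein level hasn't shifted, so I also want phospho-eIF2α and CHOP measured after dosing.

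Then I'll try the intended dose in a small cohort of all four genotypes, with frequent observation and agreed humane endpoints. I'll follow serum lipase, TUNEL, and cleaved caspase-3. I'll add ALT and AST, because the liver depends on the same transgene in every homozygote. The pilot must span the whole 48 hours, as a good first day could just mean delayed damage.

Collection goes before the weakest group starts to fail, provisionally within 24 hours. If they decline early and we still want 48, I'll pilot a reduced dose.

Rescued homozygotes can become controls only if their signaling, injury, and survival prove equivalent to the heterozygotes'. They might. The concern rests on sparse evidence, the protein explanation is unconfirmed, and nobody knows what share is enough.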